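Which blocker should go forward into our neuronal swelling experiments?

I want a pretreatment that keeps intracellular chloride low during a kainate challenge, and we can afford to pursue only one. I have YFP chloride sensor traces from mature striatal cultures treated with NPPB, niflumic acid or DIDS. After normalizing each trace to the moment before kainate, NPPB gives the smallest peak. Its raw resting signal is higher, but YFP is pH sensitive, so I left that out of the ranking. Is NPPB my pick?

You cannot tell yet, because your normalization may hide the very load you want to prevent. NPPB can shrink an evoked response while depolarizing the resting neuron, so that chloride accumulates by other routes. A depolarization of ten millivolts multiplies the passive equilibrium concentration by about 1.5.

Settle what the resting shift means before choosing. Starting from tetrodotoxin plus vehicle, give each blocker alone until the signal levels off. Do it again with most bath chloride exchanged for gluconate, leaving about 8 mM. If the shift goes away, count it as likely chloride loading. If it stays, look for acidification or drug optical effects. Use a pH dye too, since low chloride can itself move pH.

Then run current clamp with blocker, kainate and the pair. This reveals resting depolarization and whether a small peak merely reflects weaker excitation. That depolarization causes the loading is still an inference, which you can test by dosing under voltage clamp.

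Now rank the drugs on resting chloride, absolute peak and recovery. A small transient on a high baseline that never recovers is a poor result for your purpose.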